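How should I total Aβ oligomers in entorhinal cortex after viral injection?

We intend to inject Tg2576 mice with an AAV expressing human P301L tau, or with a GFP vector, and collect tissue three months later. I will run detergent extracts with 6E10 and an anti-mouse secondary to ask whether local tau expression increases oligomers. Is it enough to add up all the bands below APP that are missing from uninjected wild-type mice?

No. Score the bands individually and omit any at roughly 55 kDa from both groups. PS19 mice make human P301S tau and no human APP, yet their hippocampal lysate produces a band of that size on 6E10 blots. This is known for the C57BL/6 background and one protocol. It is not established for viral P301L tau in cortex, but you should check, since such a band could mimic an effect of tau on Aβ.

As for why it happens, the best guess is that 6E10 binds human tau, and that remains unconfirmed. Another candidate is mouse IgG heavy chain detected by the secondary, even in perfused tissue. You need not settle this to get your total, because exclusion works under both explanations. The price is losing any true Aβ of that size. The cause matters only for choosing a follow-up if you want the band back:

1. Make tau-only tissue by giving wild-type mice the same tau vector. Match age, dissection and extraction.
2. Run equal amounts of experimental, tau-only and uninjected wild-type lysate on two membranes.
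3. Incubate just one with 6E10, then apply secondary to both and image at equal exposure. Reasonable starting dilutions are 1:500 for 6E10 and 1:10,000 for anti-mouse HRP. This is a usable control, with no demonstrated advantage over others.
4. A band on the membrane that never saw 6E10 points to the secondary. Try removing IgG, then blot again.
5. A band that depends on 6E10 and occurs in tau-only tissue is not human Aβ, but you have not yet shown it is tau. Try immunodepleting tau and compare with a mock depletion.
6. If the controls show nothing, confirm with an end-specific Aβ antibody anyway, as APP fragments also react with 6E10.

Unless you positively identify the band as Aβ, publish the totals without it.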